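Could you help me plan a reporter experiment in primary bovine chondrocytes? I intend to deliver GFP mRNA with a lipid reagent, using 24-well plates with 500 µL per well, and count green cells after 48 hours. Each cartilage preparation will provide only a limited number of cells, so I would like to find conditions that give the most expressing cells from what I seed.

A count of attached green cells leaves out whatever has died and floated away. With plasmid lipofection of sensitive human cancer lines, deaths can exceed half the culture, many through caspase-dependent apoptosis. The caspase blocker Q-VD-OPh helps in HeLa and AsPC-1 cells. You are using both primary cells and RNA, so treat that as grounds for a small comparison before committing a whole preparation.

1. Seed six wells for transfection, plus untransfected controls.
2. Give three wells 1 µL of 50 mM Q-VD-OPh in DMSO, for 100 µM final. Give the other three 1 µL of DMSO.
3. After 20 minutes, add identical complexes to all six. Renew the additives whenever you replace medium.
4. At 48 hours, harvest everything in each well, including the liquid, and measure cell number, dye exclusion and GFP.
5. Multiply cell number by the living proportion and by the green proportion among the living.

Let that yield decide, since percentages can look respectable in a nearly empty well. Keep the inhibitor if it beats DMSO, and otherwise turn first to less mRNA or lipid.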